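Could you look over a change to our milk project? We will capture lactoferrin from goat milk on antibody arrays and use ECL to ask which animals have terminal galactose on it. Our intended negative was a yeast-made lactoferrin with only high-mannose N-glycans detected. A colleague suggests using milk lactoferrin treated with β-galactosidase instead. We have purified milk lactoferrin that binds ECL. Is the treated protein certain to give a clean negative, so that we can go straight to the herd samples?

No. It is the first replacement to try, but it has to pass a binding test too. Digestion can be incomplete, and lacking a lectin's textbook ligand does not guarantee a lack of binding.

Your colleague's concern is reasonable. ECL can bind denatured human GGT1 from Pichia on these arrays even though its detected N-glycans are all high-mannose. A control that does this inflates the cutoff, so galactosylated samples can be scored negative. For your yeast lactoferrin this is only a risk, and results vary between labs, so test both candidates together.

1. Split the purified milk lactoferrin. Treat one portion with a β-galactosidase that cleaves β1-4 linkages, and incubate the other identically without enzyme. This mock digest is your positive.
2. Verify galactose removal independently, for example by mass spectrometry of released glycans.
3. Prepare the digest, mock digest and yeast protein as you will prepare the herd samples. Choose two or three inputs spanning your working range.
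4. Run each in triplicate alongside buffer alone, using the ECL lot reserved for the study.
5. Confirm equal capture in parallel wells with an anti-lactoferrin probe. A poorly captured protein can look like a clean negative.
6. Pass a candidate only if it stays at the buffer background across the inputs while the mock digest binds.
7. For a passing candidate, take the mean of its replicate wells plus three standard deviations as a starting cutoff. Repeat the check with each new ECL lot.

If the yeast protein passes, keep it and spare yourself routine digestions. If only the digest passes, use the digest. If neither passes, hold the herd samples until you have validated another control.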